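Because cellular functions share machinery, disabling one often disables another, and the first then seems more important than it is. Immune cells depleted of Sec22b, to block deliveries from the endoplasmic reticulum, present antigens poorly. They can also lose vesicles carrying IRAP, an enzyme that trims those antigens, possibly through misrouting. Routine organelle stains miss this loss, so the delivery route may receive undue credit. A normal marker vouches only for what it measures.

**Worked case**

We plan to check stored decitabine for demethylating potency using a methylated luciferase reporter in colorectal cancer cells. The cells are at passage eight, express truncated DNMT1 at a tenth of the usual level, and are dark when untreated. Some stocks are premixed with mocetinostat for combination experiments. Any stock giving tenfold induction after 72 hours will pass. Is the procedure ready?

The test relies on a deliberately weakened cell being otherwise sound. Its dark baseline offers the same limited comfort as the organelle stains, since a second function can fail unseen. DNMT1, like Sec22b, supports more than one process: it also brings histone-modifying repressors to genes, and the truncated remnant probably does this badly. Light caused by mocetinostat, a class I HDAC inhibitor, would be credited to decitabine, and a spoiled mixture could pass.

The procedure needs revision, because retained methylation does not mean secure silencing in this line. Class I HDAC, EZH2 or EED inhibitors alone can reach tenfold without demethylating the promoter, an effect that is much weaker in parental or UHRF1-hypomorphic cells. Include mocetinostat alone at the mixture's concentration, and compare each stock with a freshly made equivalent across a dose series. Before passing a mixture, confirm by bisulfite sequencing that it lowers promoter methylation.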